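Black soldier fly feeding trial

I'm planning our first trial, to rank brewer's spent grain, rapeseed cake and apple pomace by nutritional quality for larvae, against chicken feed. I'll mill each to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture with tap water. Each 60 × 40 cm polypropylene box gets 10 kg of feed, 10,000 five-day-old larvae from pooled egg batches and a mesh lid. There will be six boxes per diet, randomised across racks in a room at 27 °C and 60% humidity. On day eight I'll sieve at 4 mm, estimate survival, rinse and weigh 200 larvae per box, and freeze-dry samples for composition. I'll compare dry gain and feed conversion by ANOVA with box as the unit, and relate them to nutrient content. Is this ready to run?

Larval gain reflects temperature, aeration and accessible water as well as nutrients, so the question is whether these feeds could rank differently even if they were equally nourishing. Ten kilograms spread over this box gives a bed roughly four to five centimetres deep, with about 0.3 g of dry feed per larva. That ration is reasonable, and general starvation is unlikely. Pomace acidity and rapeseed glucosinolates may slow growth, but they are properties of the feeds and fairly count towards their quality.

Conditions inside the bed are harder to dismiss. Ten thousand larvae and the accompanying microbes can warm it by roughly ten degrees or more, with the amount depending on the diet. A readily fermented feed could speed development or overheat while pomace stays cooler. Equal moisture also does not mean equal free water, because fibrous material may hold what turns chicken feed or rapeseed cake into an airless paste. Randomising racks cannot remove effects that follow the diet, and the analysis would wrongly credit them to protein, fat or fibre.

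Harvesting adds a separate bias. A 4 mm sieve selects by body width, and slow-growing larvae, most plausibly those on pomace, may pass through with the residue. They would be scored as dead, while the 200 weighed larvae would come from the larger survivors. A poor diet would then appear to give lower survival and heavier individuals than it really did, with missing biomass distorting feed conversion.

The trial as written carries a substantial risk of misranking the feeds, and two changes are justified. First, pilot full-size boxes with core temperature probes, then set water addition and a common bed depth so that all diets stay free of pooling and at similar temperatures, keeping dry feed per larva equal. Second, recover larvae from weighed subsamples of both sieve fractions and use them to estimate survival and weight. Some bias is likely without these changes, although whether it would reverse the ranking is uncertain.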